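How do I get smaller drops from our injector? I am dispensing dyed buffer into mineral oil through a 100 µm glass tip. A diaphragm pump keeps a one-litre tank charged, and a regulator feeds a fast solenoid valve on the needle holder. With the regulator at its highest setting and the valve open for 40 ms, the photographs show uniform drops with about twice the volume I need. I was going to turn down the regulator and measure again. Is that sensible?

Yes, turn it down. Lowering pressure can backfire when each shot starts a pump from rest. A weak drive then probably builds pressure too slowly to push the meniscus out consistently, so stable shots need longer pulses and end up larger. Your tank is already charged when the valve opens, so motor spin-up plays no part.

Reduce the pressure in steps at 40 ms, staying comfortably above the point where ejection stops. Measure several drop diameters at each step, calculate V = πd³/6, and confirm your chosen setting with fresh drops.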